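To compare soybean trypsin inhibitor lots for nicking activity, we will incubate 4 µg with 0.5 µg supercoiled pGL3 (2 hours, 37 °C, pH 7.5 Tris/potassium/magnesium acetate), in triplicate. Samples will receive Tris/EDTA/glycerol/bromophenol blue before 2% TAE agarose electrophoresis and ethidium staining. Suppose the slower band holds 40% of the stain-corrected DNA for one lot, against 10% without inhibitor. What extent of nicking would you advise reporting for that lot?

Your gel reports DNA mobility, so the first question is whether anything besides nicking could slow the plasmid. The loading mix has no SDS, and you have an eightfold mass excess of protein, so a bound complex could in principle survive into the gel. However, soybean trypsin inhibitor is acidic, with a pI near 4.5, and is negatively charged in both the reaction and TAE. It is unlikely to hold nearly a third of the DNA in a discrete band at the open-circle position. Without strand cleavage, I would expect the lane to resemble your 10% control. An SDS/proteinase K-treated aliquot would confirm this easily.

The other concern is that 2% agarose compresses forms of a roughly 5 kb plasmid, so linear DNA could be counted with open circles. Limited random nicking produces very little linear DNA, making this unlikely to explain the increase. Nicked and linearised pGL3 markers, ideally on a 0.8 to 1% gel, would secure the assignment. You have already corrected for unequal ethidium staining.

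I would report 40% nicked plasmid against 10% in the control, a net increase of 30 percentage points. That means about 33% of the initially supercoiled DNA was nicked, calculated as 30/90, by 4 µg of this lot in two hours at 37 °C. If nicking is random, this corresponds to roughly 0.4 added nicks per plasmid, from −ln(0.60/0.90). Attribute the activity to the lot, since a trace contaminating nuclease is a likelier source than the inhibitor itself.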